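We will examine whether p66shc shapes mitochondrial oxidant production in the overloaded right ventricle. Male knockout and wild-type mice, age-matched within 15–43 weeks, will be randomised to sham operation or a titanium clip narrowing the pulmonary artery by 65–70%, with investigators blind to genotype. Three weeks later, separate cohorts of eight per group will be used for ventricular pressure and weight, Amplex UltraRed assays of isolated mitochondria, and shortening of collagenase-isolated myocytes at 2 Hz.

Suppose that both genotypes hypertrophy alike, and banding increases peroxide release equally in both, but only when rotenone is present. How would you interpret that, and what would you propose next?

The mitochondria come from different mice than the pressure measurements, so their overload is inferred. However, a standardised 65–70% narrowing reliably loads the ventricle within three weeks, and randomised, blinded surgery makes a cohort-specific genotype imbalance unlikely. Matching hypertrophy and a peroxide response in both genotypes support taking the comparison at face value.

Thus p66shc is not required for either response at this stage. Dependence on rotenone suggests greater oxidant-generating capacity when complex I is blocked, probably at its flavin site or matrix dehydrogenases, without increased basal release. Next, I would localise the source using different substrates and inhibitors, and use the myocyte shortening data to see whether contractile changes are also independent of p66shc.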